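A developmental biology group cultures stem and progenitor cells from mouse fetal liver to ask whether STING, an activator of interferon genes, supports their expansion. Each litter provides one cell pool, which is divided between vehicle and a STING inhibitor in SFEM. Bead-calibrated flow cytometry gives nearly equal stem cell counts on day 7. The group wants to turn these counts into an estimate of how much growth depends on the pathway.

Each count arises from a starting number N₀ growing at a net rate g for time t, so N = N₀ exp(gt). As a working model, let g depend on basal interferon-related signaling b plus input c from secreted cytokines. If the inhibitor removes b, the treated-to-vehicle ratio R satisfies

ln R = t[g(c) − g(b + c)].

Albumin-containing SFEM promotes differentiation and inflammatory secretion, making c large. If growth saturates with signal, the two rates converge and R approaches 1. More drug cannot help, since b is already gone. Exposing b requires shrinking c, which is what albumin-free polyvinyl alcohol (PVA) medium offers.

Therefore, divide every pool between vehicle and inhibitor in both media, count absolute stem cells, and calculate

D = ln R(PVA) − ln R(SFEM).

Test D against zero across litters. A negative value means inhibition is stronger in PVA.

Cytokine compensation remains a hypothesis, and masking may not extend to fetal cells or STING. Measure supernatant cytokines, and measure free drug too, because binding to albumin could also make D negative.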